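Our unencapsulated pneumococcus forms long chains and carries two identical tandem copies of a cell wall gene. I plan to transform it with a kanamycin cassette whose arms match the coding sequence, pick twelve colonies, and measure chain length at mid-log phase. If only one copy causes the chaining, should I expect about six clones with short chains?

Your cassette has two possible destinations, and the plate won't tell you which it reached. Whenever selection accepts either of two events, the survivors may nearly all represent one. Identical pneumococcal copies can yield knockouts at very unequal rates, though the evidence comes from one locus and the reason is unknown.

So you might get six, or you might get none, because the copy responsible for chaining could be the one you never recover. Twelve long-chained clones would then look like redundancy without demonstrating it.

Take your dozen from independent transformations and map each before scoring. Pair a primer beyond the insertion site with one outside the duplication for the first copy, or across the junction for the second, and confirm that the duplication survives. If a copy is missing, test its upstream region with a reporter, and leave its necessity open until you can disrupt it.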